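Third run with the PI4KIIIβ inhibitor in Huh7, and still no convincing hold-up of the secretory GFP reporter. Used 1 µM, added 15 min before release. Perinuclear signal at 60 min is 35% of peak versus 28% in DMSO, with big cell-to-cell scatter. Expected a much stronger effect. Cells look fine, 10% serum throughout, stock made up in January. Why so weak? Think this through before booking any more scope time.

My best bet is that inhibition only slows export, and my 60 minute endpoint misses most of the delay. DMSO cells have already cleared 72%, and 35% versus 28% with this scatter isn't yet a difference. Nor have I shown that Golgi PI4P falls.

- PI4KIIα also supplies Golgi PI4P, and bulk secretion may need little of it, so a small effect could be real.
- Exposure may be inadequate, depending on the compound and serum binding. I'll try 1, 3 and 10 µM for 30 to 60 minutes, keeping drug in the release medium and distrusting effects seen only at 10 µM.
- The January stock is less suspect if kept frozen and dry, but I'll compare it with fresh.

Before booking live imaging, I'll run those conditions on fixed coverslips and stain for PI4P or GOLPH3, which leaves the Golgi when PI4P falls. If nothing changes, I'll try low serum and a second selective inhibitor, such as BF738735.

If PI4P drops, I'll fix at 0, 20, 30, 45, 60 and 90 minutes, using a Golgi marker mask and moderate expressers, and compare experiment means. Cycloheximide will limit new reporter, and a 20°C block will be my positive control for retention.

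If export is still near normal, I'll try adding PI4KIIα knockdown once. I'll also compare inhibitor and DMSO in 10 µM nocodazole, from four hours before release, checking that controls still export. Microtubule-dependent tubules can drain the Golgi when AP-1 sorting fails, though that may not apply to PI4KIIIβ. If neither reveals a delay, I'll accept that this cargo's exit rate is largely insensitive.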